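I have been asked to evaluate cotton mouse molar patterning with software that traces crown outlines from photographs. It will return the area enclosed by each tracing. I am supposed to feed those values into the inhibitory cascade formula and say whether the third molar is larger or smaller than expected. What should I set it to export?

I need more than one version of size. In this species, the third molar exceeds the prediction by length but falls short by length-times-width area, and neither is the proven better choice. I cannot assume tracings will follow the rectangles, which might overstate some crown shapes more than others. I can find out by keeping the specimens identical. I will export maximum length and width too, test length, rectangular area and traced area separately against M3/M1 = 2(M2/M1) − 1, and give a named direction for each.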